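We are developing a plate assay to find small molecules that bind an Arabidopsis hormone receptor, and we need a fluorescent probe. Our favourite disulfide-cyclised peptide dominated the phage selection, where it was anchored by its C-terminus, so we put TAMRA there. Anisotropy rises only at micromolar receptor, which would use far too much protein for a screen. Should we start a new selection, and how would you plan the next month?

Spend the month finding out whether the peptide itself is weak. TAMRA is quite unlike a coat protein, so successful display does not clear that end for labelling.

Order two more forms, one bare and one with N-terminal TAMRA on a short spacer, leaving the rest unchanged. Get the bare peptide's Kd by surface plasmon resonance.

Next, add increasing receptor to about 1 nM of each fluorescent form. Fit the anisotropy using the bound fraction f = [S − √(S² − 4RL)]/(2L), where R is total receptor, L is total probe and S = R + L + Kd.

If the bare peptide is tight and the new conjugate matches it within a few-fold, you have your probe. If only the bare peptide is tight, keep it, try another dye or spacer, and measure again. If it is weak as well, avidity probably helped it through selection, and looking for another hit is justified.

Moving a dye can change affinity by orders of magnitude, but support for this is narrow, and I cannot promise that it will here.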